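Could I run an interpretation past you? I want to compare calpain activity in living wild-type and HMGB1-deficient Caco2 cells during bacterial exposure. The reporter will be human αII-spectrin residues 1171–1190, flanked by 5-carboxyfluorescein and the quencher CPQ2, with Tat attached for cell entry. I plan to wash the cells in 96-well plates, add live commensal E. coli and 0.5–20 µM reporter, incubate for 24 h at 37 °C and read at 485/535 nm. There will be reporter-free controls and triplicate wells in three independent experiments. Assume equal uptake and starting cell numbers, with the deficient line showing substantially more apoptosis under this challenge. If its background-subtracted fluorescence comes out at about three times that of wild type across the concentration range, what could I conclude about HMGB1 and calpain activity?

Let's mark the cleavage sites on this peptide. Calpain cuts αII-spectrin after Tyr1176, but caspase-3 cuts after Asp1185, at DETD. Both sites lie within residues 1171–1190, and either cut separates fluorescein from its quencher.

Would that extra signal cancel between our lines? Only if caspase activity were similar, and we know the deficient line undergoes substantially more apoptosis. Equal uptake and starting numbers don't help, and reporter-free wells only remove autofluorescence. If calpain were unchanged, we would need extra caspase cleavage equal to twice the total wild-type signal. With a good caspase site and 24 hours of accumulation, that is quite plausible. Seeing the same ratio across concentrations doesn't distinguish the enzymes.

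So we could conclude that HMGB1-deficient cultures cleave more reporter, but not that their calpain activity is threefold higher, or higher at all. Caspases probably contribute and could explain the entire difference.

We should use a reporter that ends before DETD or has Asp1185 substituted, confirming that calpain cuts it and caspase-3 doesn't. Calpain and caspase inhibitors would help, although blocking either can alter cell death. A spectrin blot gives us an independent check, with the 145 kDa fragment indicating calpain and the 120 kDa fragment indicating caspase.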